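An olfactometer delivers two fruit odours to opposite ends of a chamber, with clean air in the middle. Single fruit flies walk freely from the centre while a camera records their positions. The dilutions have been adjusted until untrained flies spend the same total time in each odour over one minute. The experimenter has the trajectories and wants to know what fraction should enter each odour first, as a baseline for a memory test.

The dilutions were set by total time, although each fly decides both where to go and when to leave.

Suppose N flies choose, a fraction p enter odour A first, and mean stays within the window are dA and dB. Ignoring switching, the totals are tA = N × p × dA and tB = N × (1 − p) × dB. Setting them equal gives

p = dB/(dA + dB).

Thus p is one half only when stays are equal. If A holds flies twice as long at the matched setting, only a third enter it first. Matching time tends to dilute the odour with longer stays until it loses the first choice. Because the end of a trial cuts stays short, the match also depends on duration.

The procedure follows from this.

1. Fix the memory test's readout and duration, and calibrate with both.
2. Offer each odour alone and measure the fraction of entrants that leave. A difference warns that dA and dB differ.
3. Offer the pair at several concentration ratios. Fit p and (tA − tB)/(tA + tB) against log ratio. Choose p = 0.5 for scoring entries, or an index of zero for scoring time.
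4. Retest with new flies, requiring the chosen measure's confidence interval to fit inside a margin set beforehand. Count first entries and plot occupancy every second. An early lead that reverses exposes biases cancelling in the totals.
5. If the balance points differ, no ratio is likely to satisfy both. Change odours, or use measured control choices and time courses as the baseline.
6. Expose controls to the odours just as long as trained flies, since exposure itself may alter preference.

This model is approximate, particularly when flies switch often, and its support comes from bees choosing lights. Check it by comparing the predicted p with first entries counted from the existing trajectories.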